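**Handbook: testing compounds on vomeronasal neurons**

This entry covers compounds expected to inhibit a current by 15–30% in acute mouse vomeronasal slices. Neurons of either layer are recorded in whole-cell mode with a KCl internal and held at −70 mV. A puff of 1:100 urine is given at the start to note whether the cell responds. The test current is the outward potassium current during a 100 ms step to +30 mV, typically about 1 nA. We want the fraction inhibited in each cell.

These records arise when depolarization opens voltage-gated potassium channels directly, without involving a sensory receptor. The amplitude depends on the available channels and the driving force on potassium.

Partial block becomes hard to measure when the test current is the sensory response to diluted urine, which is only a few picoamperes. That work calls for screening apical neurons with 10 nM 17β-estradiol 3,17-disulfate to obtain hundreds of picoamperes. Here, however, the voltage step supplies about 1 nA, and urine only labels the cell. A 20% block is about 200 pA, far above noise, so use the ordinary step protocol.

1. Accept any healthy neuron with a stable seal. Its urine response does not enter the calculation, and searching for steroid responders would only waste cells.
2. Let the internal equilibrate for a few minutes, because currents often drift just after break-in.
3. Compensate and monitor series resistance. At 1 nA, each uncompensated 10 MΩ produces a 10 mV error, which changes as the current is blocked.
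4. Repeat the step in matched vehicle, leaving enough time for full recovery. This reveals rundown and gives the trial-to-trial coefficient of variation (CV).
5. Subtract leak and average the same late window of every step, so that passive current does not dilute the effect.
6. Choose n steps per condition to keep CV × √(2/n) below about 0.07. This approximates the standard error of a small fractional block.
7. Apply the compound until the current settles, then calculate 1 − I(drug)/I(control). Using each cell's own control removes differences in starting amplitude.
8. Wash out and confirm recovery, since rundown can imitate inhibition.
9. Report the block for each cell with the step voltage, because inhibition can depend on voltage.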